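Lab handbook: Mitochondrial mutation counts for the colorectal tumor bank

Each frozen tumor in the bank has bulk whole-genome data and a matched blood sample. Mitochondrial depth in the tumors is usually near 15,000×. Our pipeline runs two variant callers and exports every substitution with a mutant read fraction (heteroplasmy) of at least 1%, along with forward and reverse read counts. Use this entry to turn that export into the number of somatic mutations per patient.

Count above 5% by default, and settle the cutoff before interpreting any totals. Simply counting the exported rows could overstate the burden severalfold, because depth reduces sampling noise and leaves systematic error intact.

1. Build a reference set. Keep calls made by both callers, above 5% in tumor and below 1% in blood, with at least two supporting reads per strand. The 5% requirement matters most, since callers can share mistakes, artifacts can occur on both strands, and an error can clear 1% in tumor while falling just short in blood.

2. Remove positions 513–525 and 3105–3109 throughout, because they are prone to false calls.

3. Plot the reference substitutions by strand and trinucleotide context to see what real mutations look like. Expect mainly heavy-strand C>T and light-strand T>C. Plot the control region separately, as its bias is reversed.

4. Repeat for otherwise identically filtered calls at 1–2%, 2–3% and 3–5%. Separate bins show where quality deteriorates. Look for fading strand bias and more transversions, especially T>G, which a check for oxidative C>A alone would miss.

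5. Estimate each bin's minimum artifact share as roughly (p − r)/(1 − r), where p is the suspect substitution's fraction in the bin and r is its fraction in the reference. This assumes real mutations have the same spectrum at every heteroplasmy.

6. Lower the cutoff only if every added bin resembles the reference. Evidence for 5% is limited and the artifact's cause is unknown, so our own spectra must decide.

7. Compare the burden and recurrent sites with independent colorectal cohorts, since burden varies by tissue. Several calls per tumor, mostly just above 1%, suggest overcounting.

8. Report the count with its cutoff. Label abnormal lower bins unresolved and do not extrapolate from them. The cutoff also discards real mutations, so if those matter, validate a subset with independent, error-corrected libraries.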